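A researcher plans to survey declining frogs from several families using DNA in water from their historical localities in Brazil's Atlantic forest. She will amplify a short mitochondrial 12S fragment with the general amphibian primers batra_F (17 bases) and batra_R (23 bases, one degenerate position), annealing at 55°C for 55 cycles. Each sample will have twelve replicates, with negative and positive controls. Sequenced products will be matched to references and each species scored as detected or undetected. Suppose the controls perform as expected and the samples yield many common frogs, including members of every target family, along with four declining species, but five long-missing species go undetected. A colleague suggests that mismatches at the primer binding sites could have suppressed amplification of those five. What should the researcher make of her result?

General 12S primers bind conserved stretches of the ribosomal RNA gene, while the variable sequence between them identifies the species. Serious suppression usually requires several mismatches or one near a primer's 3′ end. An isolated mismatch elsewhere is generally tolerated at 55°C, and 55 cycles with twelve replicates give a somewhat less efficient template many chances to appear.

For the colleague's explanation to hold, the five species would need disruptive changes at sites that work in members of every target family, including four declining species. An individual exception is possible, and any available reference sequences covering the sites would reveal it, but mismatch is an unlikely explanation for the five non-detections.

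She should report the four declining species as detected and the five missing species as undetected at those localities and sampling times. The assay worked across the relevant groups, so the result is consistent with those five being absent or too scarce to leave detectable DNA in the sampled water. As with any survey, non-detection alone does not establish extinction.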